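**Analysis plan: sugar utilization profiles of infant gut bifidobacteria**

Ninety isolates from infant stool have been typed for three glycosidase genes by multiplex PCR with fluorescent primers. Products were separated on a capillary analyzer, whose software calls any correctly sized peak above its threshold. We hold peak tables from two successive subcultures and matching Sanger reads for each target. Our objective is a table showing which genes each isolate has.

Every peak will be treated as provisional. A capillary analyzer still reads endpoint product, so template thousands of times scarcer than the chromosome can trigger a call. Traces can persist through subculturing and sequence correctly, which leaves our existing checks inconclusive.

Final calls will depend on abundance per genome. Each detected gene and a single-copy chromosomal reference will be measured by replicate qPCR on equal inputs of early-culture DNA, with melting curves, a verified carrier, a noncarrier and an extraction blank. We will compute R = E_gene^ΔCq_gene / E_reference^ΔCq_reference. Here ΔCq is carrier minus isolate, and E is 10^(−1/slope) from Cq plotted against log10 template.

The table will read "present" when R remains near 1 across about five passages, allowing for plasmid copy number, and "trace" at approximately 0.001 or less. Intermediate isolates will be retested colony by colony. As these limits are untested for our genes, representative and unresolved isolates will undergo genome sequencing, with checks of raw reads, flanking sequence and depth relative to the chromosome.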